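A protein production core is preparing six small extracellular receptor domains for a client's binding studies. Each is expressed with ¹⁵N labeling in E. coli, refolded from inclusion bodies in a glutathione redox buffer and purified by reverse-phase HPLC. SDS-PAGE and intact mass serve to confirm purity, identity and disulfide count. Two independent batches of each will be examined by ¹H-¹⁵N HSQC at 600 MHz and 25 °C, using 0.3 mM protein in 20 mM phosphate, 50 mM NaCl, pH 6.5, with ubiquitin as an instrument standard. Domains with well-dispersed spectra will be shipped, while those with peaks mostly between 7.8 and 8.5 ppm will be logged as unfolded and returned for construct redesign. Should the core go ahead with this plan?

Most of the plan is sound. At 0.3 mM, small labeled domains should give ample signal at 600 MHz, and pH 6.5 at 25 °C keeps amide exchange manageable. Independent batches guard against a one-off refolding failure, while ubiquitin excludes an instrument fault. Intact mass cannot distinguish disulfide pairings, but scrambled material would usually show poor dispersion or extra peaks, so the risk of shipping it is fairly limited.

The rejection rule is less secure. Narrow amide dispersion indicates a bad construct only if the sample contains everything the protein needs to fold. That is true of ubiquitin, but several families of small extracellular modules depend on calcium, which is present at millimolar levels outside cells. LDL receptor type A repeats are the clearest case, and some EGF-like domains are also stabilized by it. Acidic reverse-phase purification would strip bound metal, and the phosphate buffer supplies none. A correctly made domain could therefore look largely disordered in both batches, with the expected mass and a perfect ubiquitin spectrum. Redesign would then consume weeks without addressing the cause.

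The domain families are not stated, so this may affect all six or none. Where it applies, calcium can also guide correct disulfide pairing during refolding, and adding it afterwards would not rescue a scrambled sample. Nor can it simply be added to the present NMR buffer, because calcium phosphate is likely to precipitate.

Calcium covers one way that a good construct could be unfolded, but could a domain be folded and still give this spectrum? An HSQC shows only residues that move quickly. If folded molecules associate at 0.3 mM, their dispersed core peaks can broaden out of sight, leaving flexible segments near 8 ppm. Denaturing gels, reverse-phase HPLC and intact mass would normally miss such noncovalent assemblies.

The core should go ahead and ship well-dispersed domains, but hold the others for an aggregation test. It should compare their backbone peak counts with the sequence, measure particle size by light scattering, and record again at about 20 µM with many more scans, adding a mild detergent such as CHAPS in steps if needed. If dispersed peaks emerge, the domain is probably folded and should be kept, with its working conditions stated. A nearly complete set of sharp peaks that stays clustered favors real disorder, and calcium-binding candidates should then be refolded with the metal before any redesign.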